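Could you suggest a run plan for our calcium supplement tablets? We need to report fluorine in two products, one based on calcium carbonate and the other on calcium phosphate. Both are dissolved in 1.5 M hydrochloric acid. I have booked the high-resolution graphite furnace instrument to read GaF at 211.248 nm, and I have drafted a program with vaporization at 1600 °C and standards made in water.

A quick run as drafted could understate fluorine in the carbonate tablets and create a false difference between products. At 1600 °C, calcium can lower recovery by around 20%, probably because atomized calcium binds fluorine. Phosphate meanwhile contributes overlapping absorption that grows with heat.

Above all, reduce the vaporization temperature. With excess gallium, modifiers and pyrolysis near 500 °C, scan both products and a standard between 1000 and 1600 °C. Choose a setting slightly beyond the maximum, usually 1300 °C, where GaF forms well and calcium interferes little. Evidence at high calcium loads is lacking, so compare recovery with and without your actual matrix concentrations.

Then dilute to approximately 0.1 mg/L fluoride, since your undiluted acid would suppress nearly a third of the response. Measure the integrated absorbance of a blank, the sample and an equally diluted portion with 0.1 mg/L added. Calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), and multiply by the dilution factor.

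Phosphate can still inflate results at 1300 °C despite spiking. Dilute further if structured background remains, and confirm with a fluoride electrode.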